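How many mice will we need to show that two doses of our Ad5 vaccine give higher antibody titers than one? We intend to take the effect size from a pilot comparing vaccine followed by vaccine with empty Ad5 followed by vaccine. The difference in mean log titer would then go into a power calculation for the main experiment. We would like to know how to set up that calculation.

Let m be the mean log titer after one dose. Earlier vector shifts it by v, and earlier antigen adds a. Your pilot measures (m+v+a)−(m+v) = a, but the two-dose advantage is d = v+a.

Prior Ad5 usually suppresses mouse responses, making v negative. Since sample size scales with 1/d², doubling the apparent effect leaves you a quarter of the mice needed.

Add a buffer-then-vaccine pilot group. Labs' findings differ, so check v as empty-first minus buffer-first. Take d as twice-vaccinated minus buffer-first, and use about 16(SD/d)² mice per group for 80% power at two-sided 5% significance.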